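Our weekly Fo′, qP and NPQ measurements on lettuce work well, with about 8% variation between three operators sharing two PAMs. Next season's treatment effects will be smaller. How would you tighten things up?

I'd first find out where the 8% comes from. Spend a day having all three operators measure the same six to ten plants on both PAMs, twice each in random order. Use neighbouring leaf patches so that one run's quenching doesn't carry into the next. That separates operator, instrument and repeat error.

If operators differ, standardise leaf age, position on the blade and fibre distance. If the PAMs differ, match their actinic light at the leaf with one quantum sensor, check their zeros and confirm that both pulses saturate. If Fo′ still differs, toggle far-red on a fluorescence standard and divide each PAM's Fo′ by its on/off ratio, since far-red slightly brightens the measuring light on some instruments.

Then store one automated routine, such as 30 minutes of darkness, actinic light until steady (often 10 to 15 minutes), a 0.8 second pulse and about 5 seconds of far-red with the actinic off. Keep temperature and time of day consistent. If Fo′ is the noisy part, try approximating it from Fo, Fm and Fm′, but stick to one method all season.

The biggest protection is blocking. Have each operator and PAM measure every treatment equally, and include both in the analysis, so their biases largely cancel. One person on one PAM is simpler if the workload allows. Take pretreatment baselines too, and size the trial from your plant variation. With an 8% standard deviation, detecting a 10% difference at 80% power takes about 11 plants per treatment, while 5% takes about 41.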